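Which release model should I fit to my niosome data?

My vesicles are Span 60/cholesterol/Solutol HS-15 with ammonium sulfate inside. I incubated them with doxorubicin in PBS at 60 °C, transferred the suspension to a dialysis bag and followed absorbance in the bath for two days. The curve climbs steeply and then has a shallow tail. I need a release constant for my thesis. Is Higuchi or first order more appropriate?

Hold off on fitting, because that steep climb is probably drug that never got inside. Heating to 60 °C suits rigid liposomes, but it seems to run down the ammonium sulfate gradient in your membrane, which takes up doxorubicin without warming. PBS also gives only about half the entrapment of pH 9 Tris, probably because less drug is uncharged and able to cross.

Make fresh vesicles in 120 mM ammonium sulfate, size them, and move them into 0.1 M Tris, pH 9.0, just before use. Combine nine volumes with one volume of 1 mg/mL doxorubicin in saline. Keep them dark at room temperature for about an hour. Support for these conditions is thin, so check uptake at 15, 30 and 60 minutes.

Pellet at 4 °C and calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration). Expect somewhat over half. Include vesicles with Tris on both sides, since some uptake is independent of the gradient, and drug alone to catch alkaline precipitation or degradation. Then remove free drug, repeat the dialysis and compare models.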